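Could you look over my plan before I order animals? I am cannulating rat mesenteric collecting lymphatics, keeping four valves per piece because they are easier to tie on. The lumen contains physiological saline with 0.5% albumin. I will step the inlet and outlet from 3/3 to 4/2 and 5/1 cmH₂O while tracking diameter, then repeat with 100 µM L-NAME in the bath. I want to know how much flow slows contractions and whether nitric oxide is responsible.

Shorten your pieces to two valves. Even healthy four-valve segments rarely show inhibition at these gradients, probably because their resistance limits shear, so L-NAME would have little to block. Most two-valve segments respond in your existing saline.

If you must keep the length, add 1 mM L-arginine to the luminal solution, which makes most long segments respond, and report that response as enhanced. Arginine often defeats 100 µM L-NAME, so test blockade in separate, unsupplemented two-valve vessels, before and after the drug. The evidence is limited, so pilot this on your rig.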